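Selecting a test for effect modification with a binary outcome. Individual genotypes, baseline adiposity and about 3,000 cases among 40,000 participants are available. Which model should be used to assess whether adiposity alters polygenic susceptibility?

Use logistic regression with the polygenic score, adiposity and their product, and test the product with a one degree of freedom likelihood ratio test. If the cases are incident and follow-up varies, use the same terms in a Cox model.

Build the score from external weights, and keep both variables continuous and standardised. Adjust for age, sex, genotyping batch and about ten ancestry PCs. Include their interactions with both the score and adiposity, since main effects alone do not control confounding of the product. Check the result with a spline for adiposity, because curvature can mimic interaction, and exclude prevalent cases if the disease could have changed body weight.

This tests multiplicative interaction. Also report the additive scale, using predicted absolute risks and the relative excess risk due to interaction with bootstrap intervals. The same odds ratio can mean many more cases at high adiposity.

With 3,000 cases, you have roughly 80% power for an interaction odds ratio of 1.06 per SD of each variable at p < 0.05. That suits one prespecified test, but leaves a genome-wide scan underpowered. A score built from variant interaction effects is the better choice if you suspect different variants respond to adiposity, provided you can train it in a large independent cohort.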